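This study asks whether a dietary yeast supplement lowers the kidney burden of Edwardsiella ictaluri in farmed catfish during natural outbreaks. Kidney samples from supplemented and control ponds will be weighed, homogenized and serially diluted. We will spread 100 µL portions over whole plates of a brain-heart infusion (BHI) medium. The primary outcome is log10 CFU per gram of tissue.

Only counts from catalase-supplemented agar will enter the analysis. Unsupplemented BHI can yield patches of this species in place of discrete colonies. Spreading separates cells, which probably leaves them vulnerable to peroxide in the agar, so an infected kidney could appear lightly infected or negative.

All plates will contain 100 U/mL bovine liver catalase, freshly dissolved, filter-sterilized and added after the autoclaved agar cools to 45–50 °C. They will be stored chilled and protected from light. If background flora require a selective agent, that medium will also contain catalase. Its recovery will be expressed relative to nonselective catalase agar, because a plain BHI reference could share its losses.

Support for the supplement comes from spot plating of a single strain. Before sampling, we will therefore spread a local isolate on both supplemented and plain agar and check that counts track dilution.

Plates will be held at 30 °C and read when counts stop rising, with a check at 48 hours. CFU/g equals colonies × dilution factor × homogenate volume in mL ÷ (0.1 mL × tissue mass in grams). Diets will be compared with the pond as the experimental unit.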